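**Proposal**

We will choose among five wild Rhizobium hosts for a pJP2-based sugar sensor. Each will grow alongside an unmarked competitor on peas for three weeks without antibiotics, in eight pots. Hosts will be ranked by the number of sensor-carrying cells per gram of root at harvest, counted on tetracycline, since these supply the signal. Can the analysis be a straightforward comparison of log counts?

**Review**

I paused over the long unselected growth, during which cells that jettison a construct can replace those that bear it. Some wild rhizobia do shed pJP2 derivatives despite their RK2 par genes, and selective plates then understate the strain's competitiveness. That may well happen in some of these hosts.

It would mislead you only if resistant colonies stood for the whole strain. Your target is the cells that still carry the sensor, and those are what tetracycline counts. A host that drops the plasmid deserves a low rank just as much as one that colonises badly. Go ahead with analysis of variance on the uncorrected log counts, treating pots as replicates, and choose the host with most sensor-carrying cells per gram.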